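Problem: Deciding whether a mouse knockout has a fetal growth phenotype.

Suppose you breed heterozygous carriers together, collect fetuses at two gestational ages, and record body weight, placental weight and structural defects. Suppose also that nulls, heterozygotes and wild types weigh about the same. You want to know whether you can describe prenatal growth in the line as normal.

Diagnosis: Equal weights cannot exclude a change affecting the whole litter. In one Dio3 line on C57BL/6J, all three intercross genotypes are similarly underweight at E13.5–14.5, with heavy placentas, and some wild types have palate and heart defects. How far this extends to other lines is unsettled, but the same controls are the place to start.

Action:

1. For every collection age, run wild-type × wild-type matings alongside the intercross. Take breeders from the same colony and match their age and parity, since mismatched parents could create a false phenotype.
2. Record weights and defects in four groups: nulls, heterozygotes, their wild-type littermates, and offspring of wild-type parents. Never merge the last two.
3. Compare within litters and between crosses, one age at a time. In the Dio3 line, the fetal weight gap reverses by E18.5.
4. If the wild-type groups differ, recheck using litter means, tightly timed matings, and the carriers' wild-type siblings as control breeders. Report both baselines if the gap remains.

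Describe growth as normal only when it also matches that of fetuses from wild-type parents.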